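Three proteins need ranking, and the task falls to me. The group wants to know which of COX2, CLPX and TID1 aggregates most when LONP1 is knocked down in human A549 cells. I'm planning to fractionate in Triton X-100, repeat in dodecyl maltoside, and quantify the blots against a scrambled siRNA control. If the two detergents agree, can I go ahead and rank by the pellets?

Agreement would reassure me more than it should. COX2 pellets from LONP1-depleted human cells in both detergents, and sonication reduces it in both. CLPX and TID1 stay insoluble when sonicated. Swapping one mild detergent for another would hide the very difference my ranking needs.

What I need is a sonicated arm. After extraction on ice, I'll keep part of each lysate as it is and give the rest eight 5-second pulses, on ice and in detergent, before any spin. I'll wash the pellets twice with PBS, dissolve them for an hour at the original volume in 8 M urea with 1% SDS, and load equal volumes.

My measure will be pellet/(pellet + supernatant), with totals in another column because knockdown also lowers COX2. I can't tell from this whether released COX2 was underextracted or was an aggregate that broke up, so I'll just call it detergent-insoluble but sonication-sensitive.

I'll rank strong insolubility by the excess over scrambled control that remains after sonication.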